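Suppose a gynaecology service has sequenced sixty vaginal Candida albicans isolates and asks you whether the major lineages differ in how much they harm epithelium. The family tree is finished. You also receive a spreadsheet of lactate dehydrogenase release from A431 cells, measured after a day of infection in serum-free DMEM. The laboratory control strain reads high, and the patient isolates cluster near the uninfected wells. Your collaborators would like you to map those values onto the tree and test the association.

A damage reading reflects what a fungus does in the medium you gave it. Injury needs hyphae and their candidalysin, and most vaginal isolates scarcely filament in serum-free DMEM, although the laboratory strain does. Map this spreadsheet onto the tree and you may be comparing noise, then declaring the lineages alike.

So ask for new measurements. Have confluent cells starved of serum overnight in RPMI-1640, then infected at one yeast per hundred cells, using RPMI without serum or phenol red throughout. Collect supernatants after 24 hours at 37°C in 5% CO₂. Score the enzyme release against controls from that plate: 100 × (isolate − uninfected)/(reference − uninfected). Expect many isolates to land near a fifth of the reference, give or take.

Experience with this is limited, so begin with a few isolates in both media, checking for hyphae, healthy uninfected cells and a repeatable signal. Substituting IL-8 from the old supernatants is unlikely to help, since it also relies on candidalysin. Test the lineages once independent runs give you stable scores.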